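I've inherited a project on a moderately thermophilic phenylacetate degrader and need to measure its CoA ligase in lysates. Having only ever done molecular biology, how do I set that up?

Use a stopped assay and measure phenylacetyl-CoA by HPLC, which lets you work at the organism's growth temperature.

1. Grow cells on phenylacetate to induce the ligase, with another carbon source for comparison.
2. Sonicate on ice in 50 mM HEPES, pH 7.8, with 10% glycerol. Spin at 20,000 g for 20 minutes, desalt on a spin column and measure protein by Bradford. Assay that day.
3. Prewarm 200 µL reactions containing 100 mM HEPES (pH 7.8 at assay temperature), 5 mM magnesium chloride, 2 mM ATP, 0.5 mM fresh CoA and 10 to 50 µg protein. Start with 1 mM phenylacetate. Include controls lacking phenylacetate, ATP or lysate.
4. At 0, 1, 2 and 5 minutes, mix 40 µL with an equal volume of cold 5% formic acid and spin.
5. Run on a C18 column with 5 to 40% acetonitrile in ammonium acetate, pH 5, reading 260 nm against phenylacetyl-CoA standards.
6. Report the initial slope as nmol per minute per mg, checking that doubling the lysate doubles the rate. If product plateaus, use less lysate and earlier samples. If little appears, check that a phenylacetyl-CoA spike survives in lysate at assay temperature, since hydrolysis back to phenylacetate and CoA can hide an active ligase.

Without HPLC, include 0.4 M neutralised hydroxylamine, stop with acidic ferric chloride and read the hydroxamate at 540 nm. This needs more lysate but only a plate reader.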